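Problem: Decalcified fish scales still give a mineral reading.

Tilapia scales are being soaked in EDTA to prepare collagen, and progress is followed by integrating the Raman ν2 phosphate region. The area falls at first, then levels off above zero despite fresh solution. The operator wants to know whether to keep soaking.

The likely cause is a collagen-matrix shoulder at 380–410 cm⁻¹ being counted as phosphate. Starting the baseline there would cut away real mineral signal, so anchor it near 375 and 500 cm⁻¹. Fit that interval with five non-negative Gaussians: one organic near 392 cm⁻¹, and four width-limited phosphate peaks near 420, 430, 450 and 460 cm⁻¹. Judge progress from the combined phosphate areas alone. Some matrix signal can persist beneath them, and this approach comes from bone, so compare against a fully demineralised scale before extending the soak.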